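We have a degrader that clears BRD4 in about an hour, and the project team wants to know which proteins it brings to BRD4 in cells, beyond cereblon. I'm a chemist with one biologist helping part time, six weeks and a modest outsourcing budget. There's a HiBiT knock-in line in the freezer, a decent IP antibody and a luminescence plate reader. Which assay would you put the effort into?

I'd put it into endogenous BRD4 IP with outsourced quantitative mass spectrometry, with degradation blocked in the main comparison. That can find unknown partners, whereas HiBiT alone only reports BRD4 levels.

1. In week one, use the HiBiT line to choose a dose below any hook effect. Confirm that a one-hour pretreatment with 1 µM MLN4924 prevents BRD4 loss. It inactivates cullin ligases while allowing the ternary complex to form. Book the facility now.
2. In week two, pilot the IP after 30 minutes of degrader, using induced cereblon recovery as your go/no-go. Lyse in 150 mM NaCl and 0.5% NP-40 with Benzonase and magnesium to release chromatin-bound BRD4. Keep compound in the lysis and wash buffers.
3. In week three, submit four replicates each of vehicle, degrader and a cereblon-inactive analogue (or the parent BRD4 ligand), all with MLN4924, plus IgG controls. Ask for label-free quantification and normalize to recovered BRD4.
4. Leave the remaining weeks for turnaround and blotting the best hits. Cereblon and DDB1 should both be enriched.

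If the team cares about ubiquitin-dependent partners such as p97, add vehicle and degrader arms with 10 µM MG-132 instead, because MLN4924 prevents their recruitment. Proteasome inhibition can weaken some interactions while enriching others. That may not apply to BRD4, but before ruling out a partner, try a short inhibitor-free treatment, harvested while most of the HiBiT signal remains.

If the pilot fails, try DSP crosslinking. TurboID is better for fleeting contacts, but building and validating the line would probably consume your six weeks.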